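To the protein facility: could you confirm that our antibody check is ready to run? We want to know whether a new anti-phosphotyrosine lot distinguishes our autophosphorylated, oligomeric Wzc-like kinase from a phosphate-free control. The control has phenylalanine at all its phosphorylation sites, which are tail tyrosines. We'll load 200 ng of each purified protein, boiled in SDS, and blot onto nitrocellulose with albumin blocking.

Poor expression of the mutant could give a misleadingly blank lane, but you are loading equal amounts of purified protein.

Your control does alter residues that may serve two purposes, and such changes can cause a second defect that gets attributed to the first. These tyrosines can help hold the oligomer together, which is probably why phenylalanine can imitate phosphorylation in polysaccharide assays and reverse the apparent effect.

For that to mislead you, however, the readout must depend on assembly or activity. Your mutant may well assemble abnormally, but boiling in SDS takes both proteins apart anyway. All you require is that the control carry no phosphotyrosine, and phenylalanine cannot accept phosphate.

Please send the samples as described. We'll run them side by side at one exposure. A clear wild-type band beside a blank control lane will pass the lot.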